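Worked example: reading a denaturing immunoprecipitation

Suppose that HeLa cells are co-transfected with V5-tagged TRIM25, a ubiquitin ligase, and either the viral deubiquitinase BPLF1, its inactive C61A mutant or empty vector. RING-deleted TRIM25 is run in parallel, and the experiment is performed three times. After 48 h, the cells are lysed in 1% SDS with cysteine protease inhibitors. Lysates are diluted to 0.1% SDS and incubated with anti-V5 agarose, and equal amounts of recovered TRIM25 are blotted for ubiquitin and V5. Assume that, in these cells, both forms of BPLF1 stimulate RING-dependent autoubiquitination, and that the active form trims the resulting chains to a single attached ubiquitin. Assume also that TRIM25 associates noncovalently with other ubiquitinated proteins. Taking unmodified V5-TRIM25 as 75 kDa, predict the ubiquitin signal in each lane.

Let's start with what reaches the beads. TRIM25 associates with other ubiquitinated proteins, so we might worry that their ubiquitin will appear in our lanes. But 1% SDS disrupts those associations, and the inhibitors and denaturation stop BPLF1 from trimming chains after lysis. Dilution to 0.1% lets the antibody bind the linear V5 epitope. Partners would have to refold and rebind extensively to contribute much, which is unlikely, and the RING-deleted lanes help check this. We can read the signal as ubiquitin covalently attached to TRIM25.

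We might also ask whether overexpression creates a pattern that endogenous TRIM25 would never show. Abundant ligase can raise basal autoubiquitination, but the empty-vector lane measures that, and we are given what BPLF1 does in these transfected cells. Expression level would matter for extending the conclusion to endogenous protein, but it doesn't change this prediction.

Now we add up the masses. Each ubiquitin contributes about 8.5 kDa, so one takes TRIM25 from 75 to roughly 84 kDa, two to 92 kDa, and longer chains run progressively higher. Both BPLF1 forms stimulate attachment, but only the active one trims. Since we load equal amounts of recovered TRIM25, intensity differences reflect its modification.

On the ubiquitin blot, we therefore expect little signal with empty vector, perhaps a faint basal band or smear. Active BPLF1 gives a prominent monoubiquitinated band at about 84 kDa with little above it. C61A gives a strong ladder or smear extending upwards from about 84 kDa, because chains form and remain untrimmed. RING-deleted TRIM25 gives little or no ubiquitin signal under any of the three conditions. Unmodified TRIM25 appears only on the V5 blot, at 75 kDa for the full-length protein and somewhat lower for the deletion.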